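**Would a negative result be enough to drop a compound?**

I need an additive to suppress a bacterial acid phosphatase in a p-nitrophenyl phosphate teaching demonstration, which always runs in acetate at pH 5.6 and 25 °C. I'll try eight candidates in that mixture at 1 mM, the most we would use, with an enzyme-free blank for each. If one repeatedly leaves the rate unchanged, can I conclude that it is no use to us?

**Best answer**

Colour from an additive could mask inhibition, but your individual blanks cover that.

Rejecting a compound after testing one condition can be risky, since its effect may differ in another. With these enzymes, a ligand can even stimulate at pH 5.6 and inhibit at pH 8, although no one knows why. A useful inhibitor is lost that way only if you could have used it at the other pH. Your demonstration stays at 5.6, exactly where you are testing.

So yes, you can drop it. Screen as planned within the linear part of the time course, stop 60 µL samples in 100 µL of 3 M NaOH, and read at 405 nm. Subtract the blanks and choose the candidate that most reliably lowers the rate below the vehicle control.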